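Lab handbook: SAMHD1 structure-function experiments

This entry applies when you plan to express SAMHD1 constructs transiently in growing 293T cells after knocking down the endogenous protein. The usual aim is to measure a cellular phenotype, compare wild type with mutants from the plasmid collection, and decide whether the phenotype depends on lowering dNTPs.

A quick comparison with D137A can wrongly label a phenotype as independent of dNTPs. Although reportedly defective once purified, this mutant partly depletes them when overexpressed in these cells, landing between empty vector and wild type.

1. Choose D207N as the hydrolase-dead control, because this catalytic mutant does not reduce the pool.
2. Transfect empty vector, wild type, D137A and D207N in three independent experiments. D137A has behaved differently in different labs, so we verify it here.
3. Measure dATP at 48 hours and blot the same material for SAMHD1, since poor expression can mimic inactivity.
4. Require lower dATP with wild type and no change with D207N. Otherwise the run cannot be interpreted.
5. Record D137A as depleting if dATP falls. If it matches vector with expression near wild type, record it as nondepleting in our conditions.
6. Measure pools for any other mutant, because partial depletion is no general rule. T592A and T592D deplete roughly as well as wild type.
7. Assay the phenotype separately, since equal pools can accompany different functions, and score it against D207N.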